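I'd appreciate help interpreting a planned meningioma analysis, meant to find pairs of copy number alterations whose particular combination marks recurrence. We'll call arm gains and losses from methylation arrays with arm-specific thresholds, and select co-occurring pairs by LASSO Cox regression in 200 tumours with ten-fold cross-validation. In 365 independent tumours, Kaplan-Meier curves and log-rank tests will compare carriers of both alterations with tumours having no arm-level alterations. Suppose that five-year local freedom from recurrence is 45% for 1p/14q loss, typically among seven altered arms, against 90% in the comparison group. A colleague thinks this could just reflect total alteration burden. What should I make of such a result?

Let's draw the two groups. On one side we have tumours with 1p loss, 14q loss and typically five other altered arms. On the other we have tumours with no altered arms. We have changed both the identity and the number of alterations, so the 45-point gap could belong to either.

Could burden plausibly account for that much? In meningioma, accumulating chromosome changes goes with higher grade and recurrence, and seven arms against none compares nearly opposite ends of that range. If we picked almost any pair common in heavily altered tumours, we would expect a poor curve. LASSO doesn't protect us, because without a burden term it can select pairs as proxies for burden. The 365 independent tumours show that the association reproduces, but they reproduce the confounding too.

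We also need to separate a combination from its members. Loss of 1p is prognostic by itself, so carriers could do badly even if 14q added nothing.

So your colleague's explanation is a serious one, and this comparison cannot exclude it. We can say that 1p/14q loss identifies a high-risk group, but not that the particular pairing matters. In the validation set, we should compare carriers with non-carriers having similar numbers of altered arms, and fit a Cox model containing the count of other altered arms, each loss separately and their interaction. We should expect the gap to shrink substantially. Only added prediction beyond burden and the single losses would support a specific combination, and if few heavily altered tumours lack the pair, this cohort may be unable to decide.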